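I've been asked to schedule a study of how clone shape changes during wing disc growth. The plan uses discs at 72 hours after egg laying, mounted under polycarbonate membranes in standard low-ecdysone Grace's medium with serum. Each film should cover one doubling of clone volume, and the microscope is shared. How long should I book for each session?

I could just book one doubling time, but that assumes the tissue keeps its pace once it is on its own. In the body, other tissues help dispose of molecules that hinder growth. In a dish those molecules may stay, and a longer wait needn't bring more growth.

My discs will be without the larva's supply of secreted deaminases, so adenosine could restrain them, particularly at this young age. That explanation is only probable. Still, if they stall, I'll collect films that never reach a doubling, and I might decide that clone shapes stabilise when the clones have merely stopped growing.

So I'll put adenosine deaminase in the medium at 8.3 ng/ml from dissection. With it, volume doubling takes roughly eight hours at 22 °C, which makes ten hours of imaging plus mounting time a sensible provisional booking. The first session will compare siblings with enzyme or vehicle, with hourly rates plotted to expose any flattening. I want that result before anyone adds insulin or calls a plateau intrinsic. Methoprene reportedly doesn't help, so I won't order it. I'll confirm the remaining bookings once the supplemented clones reach a doubling.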